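"These cells must touch to exchange lipid" is the tempting reading when no transfer crosses a fine-pored culture insert. It can be wrong. Cell-free medium taken straight from the donor cells may still transfer lipid, possibly in particles too big for the pores.

"This gene starts late" is equally tempting when a whole mouse embryo shows no RNA staining in its face. Frozen sections can show earlier expression, perhaps because probes reach it more easily. Both negatives rest on the unchecked assumption that something completed its journey.

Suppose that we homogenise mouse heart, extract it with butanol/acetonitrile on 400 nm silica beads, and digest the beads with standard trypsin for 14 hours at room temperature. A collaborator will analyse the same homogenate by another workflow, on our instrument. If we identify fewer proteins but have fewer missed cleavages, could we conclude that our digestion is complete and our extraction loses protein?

That inference assumes free passage into compact material, and obstructed passage mimics absence. Our aggregate may hinder trypsin as dense tissue may hinder probes. We could blame extraction for protein that is still on the beads, invisible to a score calculated from released peptides.

With cultured cells, this overnight digest gives the fewest missed cleavages, yet rapid trypsin at 60 °C identifies about a quarter more proteins. Check heart before changing the extraction.

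1. Make eight 100 µg bead preparations, and digest four overnight.
2. Shake four at 60 °C for 40 minutes in rapid buffer with heat-stable trypsin at 1:10.
3. Compare identifications and coverage. If digestion is limiting, the rapid protocol should raise both, in which case adopt it.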